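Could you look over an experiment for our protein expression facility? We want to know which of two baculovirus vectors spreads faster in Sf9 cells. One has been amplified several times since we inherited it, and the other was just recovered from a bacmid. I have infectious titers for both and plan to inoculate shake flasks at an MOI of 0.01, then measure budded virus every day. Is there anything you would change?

An infectious titer leaves out defective particles, which accumulate as baculovirus is passaged and hinder intact virus in cells that receive both. Your inherited vector could therefore lose because of its history, and 0.01 is not reliably dilute enough to prevent that.

Split one batch of cells and test each vector at 0.001, 0.01 and 0.1 in triplicate flasks. Multiply the cell count by the MOI to get the infectious units needed. Commit to 0.001 as the main comparison, since fewer cells start out coinfected there. That figure is borrowed from limited influenza evidence, so your own curves must confirm it. Should any flask fail to become infected, triple the bottom dose for both vectors.

Test log titers for a vector-by-dose interaction, with flask as a random effect. A lag at all doses before the plateau supports a difference between vectors. Flattened curves and a lag confined to heavier inocula implicate the preparation. In that case, plaque-purify the affected vector and see whether the lag survives a repeat at 0.001 and 0.1.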